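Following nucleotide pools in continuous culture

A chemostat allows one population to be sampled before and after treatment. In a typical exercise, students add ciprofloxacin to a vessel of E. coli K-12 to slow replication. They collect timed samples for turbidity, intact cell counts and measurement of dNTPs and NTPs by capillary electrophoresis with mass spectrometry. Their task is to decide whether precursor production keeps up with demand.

Plot summed NTPs per intact cell first. If the line stays flat, divide each dNTP/ΣNTP ratio by its pretreatment value. If it drifts, follow dNTPs per intact cell instead. Climbing NTPs shrink the ratios, and dead, emptied cells shrink amounts per unit turbidity, so either can falsely suggest failing production.

Ciprofloxacin impedes replication without targeting ribonucleotide reductase, so unspent dNTPs should collect, perhaps chiefly the pyrimidines. Observations differ across laboratories and organisms, however. Trace all four through your own run to see which actually increase.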